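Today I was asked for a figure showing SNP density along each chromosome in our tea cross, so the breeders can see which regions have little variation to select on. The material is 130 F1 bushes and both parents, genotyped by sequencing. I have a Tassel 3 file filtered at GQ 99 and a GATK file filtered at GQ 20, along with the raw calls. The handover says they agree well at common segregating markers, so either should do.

A density plot counts sites, so I first need to know that the sites really vary. Agreement at common markers can't tell me that. False heterozygotes at monomorphic positions can pass even GQ 99, and they could fill in the very gaps the breeders want to find.

I'll clear each full file of poor or unrelated samples, repeats and fixed alternative sites, and require about 80% completeness after quality filtering. Then I'll sort sites by the proportion of heterozygous bushes (Ho) and minor allele frequency (MAF).

Anything below Ho 0.2 is presumably AA×AA, making each minor-allele call an error. A real inherited allele shouldn't be rare among full sibs. At Ho 0.2–0.8, I'll count minor homozygotes and inconsistent parents where MAF ≤0.37, and homozygous parents where it is higher. Beyond Ho 0.8, I'll count homozygous progeny and heterozygous parents.

After repeating this at several cutoffs, I'll pick the caller by its errors in each class at matched numbers of middle-class calls. Only then will I plot density, omitting the AA×AA class and showing AA×aa separately, since it doesn't segregate in these bushes.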